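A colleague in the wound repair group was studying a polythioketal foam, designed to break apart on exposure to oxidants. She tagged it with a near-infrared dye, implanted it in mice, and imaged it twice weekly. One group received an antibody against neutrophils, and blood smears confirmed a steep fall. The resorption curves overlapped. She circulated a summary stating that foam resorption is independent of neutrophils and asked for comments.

The imaging is useful, but it supports only the statement that lowering circulating neutrophils left resorption unchanged. An implant can go on collecting scarce cells, and an oxidation-sensitive foam may need very few.

She should first stain explants for intracellular Ly6G, early and near the control half-life, and divide depleted counts by control counts. Any remainder could matter.

The most valuable addition is to remove oxidant production itself. She should compare time to half of baseline fluorescence in gp91phox-deficient mice and normal mice of the same sex and strain. She should also follow foams after irradiation and stem cell transplantation, examining their cells before and at the onset of resorption. Oxidized alginate provides a hydrolytic control that irradiation should not slow.

Stalled resorption in the mutants and a restart as neutrophils come back would point toward the very cells she dismissed, although macrophages could still contribute. This reasoning rests on limited work with subcutaneous hyaluronic acid, so her foam needs these tests before either conclusion is printed.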